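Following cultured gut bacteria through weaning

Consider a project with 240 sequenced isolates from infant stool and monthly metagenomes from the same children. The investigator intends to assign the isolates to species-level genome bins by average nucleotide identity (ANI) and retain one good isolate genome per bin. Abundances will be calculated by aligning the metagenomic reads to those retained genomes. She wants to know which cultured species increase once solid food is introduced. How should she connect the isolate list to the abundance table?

An abundance table of this kind arises when an aligner places reads on reference sequences and the placements are totalled for each genome. Every row takes its name from a genome that the investigator supplied.

The origin of the names matters. When a marker-based profiler produces the table, it applies its own classification rules, and it can consistently report human gut isolates from one ANI bin under another. That situation calls for passing simulated reads from every bin through the profiler before joining. Here the reads are aligned to the collection's own genomes, so no second classifier assigns names, and the ordinary procedure applies.

1. Compare each isolate with the reference bins' centroid genomes using FastANI, substituting a representative wherever there is no centroid.

2. Accept the best hit that passes the chosen cutoff. A workable choice is more than 94% identity with more than 30% alignment. This accommodates slightly broad species, although members of one bin may then differ by as much as 10–12%.

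3. Cluster any unassigned isolates with one another by ANI, and give those clusters local identifiers.

4. Retain a complete, uncontaminated genome from each bin or cluster. Record which contigs belong to it, and combine all retained genomes in one alignment index.

5. Align each quality-filtered metagenome to that index, using the same settings throughout.

6. Total the reads for each genome, and normalise for genome length and sequencing depth. For example, divide the count by the genome's length in kilobases and by the sample's total reads in millions.

7. Attach each genome's bin label to its abundance, and compare samples before and after weaning within each child.

The isolate list and the abundance table share their labels by construction. The investigator should join them directly on the ANI label and proceed to the weaning comparison.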